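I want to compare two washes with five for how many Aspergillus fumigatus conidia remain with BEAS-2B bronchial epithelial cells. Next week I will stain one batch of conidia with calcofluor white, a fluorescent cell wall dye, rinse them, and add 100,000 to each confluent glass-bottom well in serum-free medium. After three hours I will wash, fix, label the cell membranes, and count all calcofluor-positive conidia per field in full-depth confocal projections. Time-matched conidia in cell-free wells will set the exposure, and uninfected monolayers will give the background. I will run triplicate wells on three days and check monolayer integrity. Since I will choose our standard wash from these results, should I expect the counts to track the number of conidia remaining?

The count depends on conidia staying visible for three hours, so I first wonder whether the label will last. Calcofluor binds wall polysaccharides noncovalently, and resting conidia stain less brightly than swollen ones because their outer coat limits access. Could growth dilute the signal further? At three hours they should be starting to swell, with germ tubes still some hours away, so each remains one object carrying its original wall. The time-matched cell-free conidia undergo similar aging and dye loss, so the exposure should accommodate both.

Would uptake by the epithelial cells hide them? Calcofluor does not readily cross intact membranes, which is why adding it after infection marks only external conidia. Here it goes on beforehand and travels inward with the wall. An acidic compartment might alter its brightness, but counting requires only that a spot remain above background, and full-depth stacks include internal particles. Uptake also precedes washing, so any dimmed internal fraction should be similar in both groups and would not reverse their order.

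Could the dye change attachment itself? Calcofluor can interfere with chitin assembly when growing fungi are continuously exposed to it. These conidia are stained and rinsed before much wall growth begins, leaving little free dye. Both wash groups also receive the same batch, so a modest change in stickiness would be shared, and the count would still reflect what remained. Mammalian cells have no chitin to collect released dye, and uninfected monolayers reveal their autofluorescence.

Might serum-free medium and glass loosen the cells, so that five washes strip them away? Three hours is short for a confluent BEAS-2B layer, and the integrity check would expose bare patches. Repeating the comparison on three days will also show whether a difference survives ordinary variation in pipetting force.

I would expect the counts to track the conidia remaining, and I am reasonably sure they will be adequate for choosing between two washes and five. Run the experiment as planned.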